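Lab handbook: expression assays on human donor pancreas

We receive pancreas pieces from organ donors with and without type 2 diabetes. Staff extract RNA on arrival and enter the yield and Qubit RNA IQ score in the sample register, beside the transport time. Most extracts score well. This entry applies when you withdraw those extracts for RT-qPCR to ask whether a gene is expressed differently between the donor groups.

1. Note each specimen's acinar content and handling delay, and regard its RNA as damaged until tested. Acinar cells are rich in RNase. They are also the likely reason that neonatal pig islets warrant the same presumption on culture days 0 and 1, when an RNA integrity number (RIN) of about 2 to 3 is typical.

2. Run every extract on the Bioanalyzer or TapeStation before making cDNA. A reassuring IQ score can accompany RNA too fragmented to amplify properly. If neither instrument is available, use a denaturing gel and require crisp 28S and 18S bands with no smear.

3. Confirm that integrity is both adequate and matched between donor groups. Conventionally, RIN of at least 7 is good, 5 to 7 calls for care, and under 5 is poor. Unequal damage can look like an effect of diabetes.

4. Validate IQ before ever using it alone. Collect IQ, RIN and reference-gene Ct from the same extracts, including intact and severely degraded ones, because good samples cannot reveal whether a test catches bad ones. The concern rests on limited pig islet evidence, so its extent in human tissue is uncertain. Do not try to convert IQ into RIN.

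5. Graph raw reference-gene Ct against RIN, keeping RNA input constant, and raise the cutoff if accepted samples still run late. A lag of d cycles indicates (1 + E)^d times less usable template, with E the primer efficiency as a fraction. Two cycles at E = 1 therefore mean a fourfold loss. Normalizing may not repair this, since transcripts decay at different rates.

6. Remove or replace failing specimens, because their Ct values partly reflect damage. If an irreplaceable set fails, choose short amplicons, which tolerate fragmentation better, and label the findings exploratory.

7. List RIN and exclusions for each group and collection time so that readers can judge the comparison. Mark any record holding only IQ as "integrity unconfirmed."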